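Dear student,

Anyone breeding worms would suppose that two copies of a useful transgene are as harmless as one. But with wzIs30, which lets light trigger egg laying, two copies sometimes spoil the development of the very neurons being tested. Nobody knows why, and an innocent mutation could take the blame.

Fly workers place similar trust in 109-30-Gal4, a tool for expressing genes in ovarian stem cells. Its insertion disables the gene sickie, so crosses with a lethal sickie mutant lose an expected class of offspring. In each case, what makes the stock useful also makes it abnormal. Now to your plan.

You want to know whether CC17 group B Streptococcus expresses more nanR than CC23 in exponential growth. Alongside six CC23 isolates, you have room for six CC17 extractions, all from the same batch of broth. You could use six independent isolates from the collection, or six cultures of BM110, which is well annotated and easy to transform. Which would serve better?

The second option asks a stock prized as a tool to represent its wild relatives. Whatever accompanies its usefulness will be reproduced six times and look reassuringly consistent. As with the fly insertion, BM110's convenience comes with a missing function. It lacks SagCOH1II, a restriction-modification system that destroys incoming DNA and, by methylation, raises nanR transcription. About 90% of CC17 isolates carry it. BM110 expresses nanR like a deletion mutant, and like noncarriers from other lineages, so you could miss a real difference altogether.

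Take the six isolates. Screen both lineages for intact genes of the system, expecting five or six carriers in your CC17 set, and check that their DNA withstands an enzyme blocked by the methylation. Run dilution series on one carrier and one noncarrier before fixing your cDNA input, and keep both on every plate. Then count each isolate as one replicate, and report expression by carrier status as well as by lineage.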